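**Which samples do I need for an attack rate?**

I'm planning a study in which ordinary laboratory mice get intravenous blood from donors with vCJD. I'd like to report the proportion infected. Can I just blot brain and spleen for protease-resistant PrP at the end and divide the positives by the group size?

**Best answer:** That undercounts. Expect over half of neurologically sick recipients to blot negative, and tissue from such mice can transmit disease. Add spinal cord immunohistochemistry, because some have PrP deposits only there. Others show no abnormal PrP anywhere, so also log limb and tail weakness and read brain and cord histology blind. Examine healthy survivors too, plus age-matched controls given uninfected blood from the donor species. Call unexplained signs or lesions suspected disease, then publish rates both including and excluding the spinal-only, symptom-free and suspected animals.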